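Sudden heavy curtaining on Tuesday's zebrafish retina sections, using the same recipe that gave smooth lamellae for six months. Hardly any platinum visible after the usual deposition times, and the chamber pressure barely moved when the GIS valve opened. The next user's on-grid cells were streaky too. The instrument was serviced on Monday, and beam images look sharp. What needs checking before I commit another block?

Your GIS is almost certainly delivering little or no precursor, probably because of something left off or disturbed on Monday. Missing platinum, a flat pressure response and another user's streaks all fit, and an unprotected leading edge curtains readily.

Check these in order, with samples out of the chamber:

1. Compare the crucible temperature and heater settings with the pre-service log. Cryo work often uses about 26 to 28 °C, and a cooler crucible gives much less vapour. Restore your usual setting and allow 30 minutes to stabilise.
2. Confirm that the valve really opens, since the software may only report the command. Listen for the actuator and look for a closed air supply or disconnected line.
3. Run the standard purge, especially if the chamber was vented, and compare the pressure rise with an old trace. If it stays flat with the right temperature and a working valve, suspect an empty or badly refitted crucible or a blocked needle. Those are jobs for the engineer.
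4. Once gas flows, verify needle insertion and your saved deposition position. Misalignment wouldn't explain the flat pressure, but it could still leave the coat thin.

Contact the engineer today with both pressure traces, ask whether the GIS was removed or reconfigured, and warn the other users. Longer deposition won't compensate for a closed valve, and your milling recipe can stay as it is.

Before risking retina, coat a spare cold grid for your usual time and cut a cross-section at about 100 to 300 pA. Go ahead when the pressure response is back, the cap is continuous and its usual thickness, and a test lamella polishes smoothly. Save that trace and image as a reference for future services.

If flow doesn't return, keep the blocks in liquid nitrogen or borrow another instrument, because sputtered platinum alone is too thin to substitute. Keep any of Tuesday's sections that are still a micron or more thick, as you may rescue them with a working GIS by thinly coating their tops, smoothing the leading edge, recoating and polishing. The top coat can help the edge mill smoothly, but results vary between labs, so check it on one section first.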